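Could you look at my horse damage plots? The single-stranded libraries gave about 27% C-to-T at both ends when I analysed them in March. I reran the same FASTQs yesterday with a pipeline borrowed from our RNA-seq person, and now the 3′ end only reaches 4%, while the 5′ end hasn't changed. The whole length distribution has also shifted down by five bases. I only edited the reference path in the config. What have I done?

You have almost certainly inherited a setting that clips five bases from the 3′ end of every insert. Damage is concentrated in the last few bases, so your plot now starts at what used to be the sixth position, where 4% is quite ordinary. That also explains the length shift and the untouched 5′ end. Your original FASTQs are fine.

For a quick check, overlay the new 3′ curve on the March curve shifted by five positions. They should roughly match. Then follow a few read names through the intermediate files to see where the bases disappear.

Search the config, pipeline defaults and logged commands for a fixed trim. Likely candidates are Trim Galore's three_prime_clip_R1 set to 5, or cutadapt's -u -5 applied to already trimmed or merged reads. With paired reads, also look for clipping at the start of read 2, such as clip_R2 or fastp's trim_front2, because that is the molecule's 3′ end. A five-base UMI setting on read 2 could do it too. Remove the option and rerun one sample from the raw FASTQs in a fresh directory, so cached files aren't reused. You should get about 27% at both ends again.

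If there is no fixed trim, check quality or poly-A trimming, then soft clipping, which appears as S in the CIGAR strings. These are less likely because they remove variable numbers of bases, and soft clipping would usually flatten both ends.

Even after fixing it, I'd return to your March workflow or use nf-core/eager. RNA-seq aligners such as STAR and HISAT2 allow splicing and soft clipping by default, and the pipeline may retain duplicates. A usual ancient DNA setup is adaptor trimming and pair merging, a 30-base minimum, BWA aln with -l 1024 -n 0.01 -o 2, a mapping quality cutoff of 25, and deduplication.

Regenerate anything made from yesterday's alignments. If you want damaged ends masked for genotyping, do that on a copy of the BAM after plotting damage.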